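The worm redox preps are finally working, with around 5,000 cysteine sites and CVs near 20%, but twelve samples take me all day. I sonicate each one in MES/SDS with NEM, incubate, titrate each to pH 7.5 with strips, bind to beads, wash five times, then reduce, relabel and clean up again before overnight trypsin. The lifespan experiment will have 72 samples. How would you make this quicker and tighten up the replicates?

I'd drop the titration and move to a 96-well plate. Ethanol aggregates protein onto the beads efficiently from MES/SDS at pH 6, even with 100 mM NEM, so the pH strips only cost time and add variability. Staying mildly acidic also limits artificial thiol oxidation.

1. Put the blocked lysate straight onto the beads. Confirm capture once for your worms, especially if your buffer is below pH 6, by running matched fractions of input and binding supernatant on a gel.
2. Snap-freeze similar numbers of washed worms at each age. Thaw directly into buffer with fresh NEM, and use a multi-sample sonicator if you can borrow one. Otherwise, lyse in timed groups of twelve and freeze the blocked lysates.
3. Equalise protein input by BCA, then dispense beads and master mixes by multichannel.
4. Compare three washes with five. Leftover NEM would cap newly reduced thiols, so keep three only if oxidation values agree.
5. Keep the second cleanup initially. Quenching the label and diluting straight into trypsin is worth testing if that step is free of SDS.
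6. Run three batches of 24, balanced for age and treatment, with duplicate pooled lysates in each. Tight pools with scattered samples point to harvesting, lysis or biology.

Trial twelve aliquots of one lysate first, six titrated in tubes and six untitrated in the plate, using a magnet that fits it properly. For the lifespan harvests, remove dead worms, progeny and bacteria consistently, as all three can masquerade as age effects.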